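Immunologists might assume that one protein fragment among thousands cannot affect how many MHC display molecules reach a cell's surface. Yet a burst of one tightly binding fragment can increase the total of its MHC variant, probably because fragments are limiting. Normalizing to that total hides part of the induction.

Microscopists likewise trust the ratio of two signals from the calcium indicator Fura-2 to cancel bleaching. When the denominator bleaches faster, however, the ratio creeps upward, enlarging peaks and apparently slowing recovery. Each method rests on an untested belief about its denominator.

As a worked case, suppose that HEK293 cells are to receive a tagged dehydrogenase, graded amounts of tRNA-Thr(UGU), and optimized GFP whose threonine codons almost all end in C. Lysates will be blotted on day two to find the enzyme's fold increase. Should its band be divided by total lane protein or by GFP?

The reporter shares the pathway being stimulated, so its constancy is also only a belief, and any change will pass into the ratio. GFP resembles total MHC: if the enzyme rises eightfold and GFP doubles, only fourfold is reported. Bleaching can be extrapolated from a pre-stimulus baseline, but this change begins with treatment and cannot.

Total protein is the sound choice. In HEK293 cells, tRNA-Thr(UGU) elevates optimized GFP despite conventional codon assignments, possibly through a modified wobble uridine. With target signal T and loading signal L at dose d, calculate [T(d)/L(d)] / [T(0)/L(0)], averaging independent transfections. Repeat the calculation for GFP and present it as a second response.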